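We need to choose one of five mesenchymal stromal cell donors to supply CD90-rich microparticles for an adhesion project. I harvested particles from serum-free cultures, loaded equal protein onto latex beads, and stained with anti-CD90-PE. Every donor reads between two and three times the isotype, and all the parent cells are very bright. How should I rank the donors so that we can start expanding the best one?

Most people would sort by the ratio to isotype, but that could rank your donors by stickiness. Anti-CD90 can bind particles lacking CD90 more strongly than the isotype does. Bright cells and agreement among donors cannot exclude this.

Before choosing, confirm that two other cell types lack CD90, and make several microparticle preparations from each exactly as you did for the donors. Stain equal amounts with the same filtered, titrated antibody, matching clone, fluorochrome and concentration.

Also stain blocked beads without particles, because labs differ on whether blocking protects latex. If background persists, try staining and washing the particles before coupling, and process antibody alone in parallel. Keep the negative particles whichever order you use, since CD90 can look positive even with pre-staining.

For each donor, subtract negative particle fluorescence from donor particle fluorescence. Rank only donors whose difference consistently exceeds the variation among negative preparations. If none qualifies, this assay gives no basis for choosing. Check a weak winner by immunogold electron microscopy before expanding it.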